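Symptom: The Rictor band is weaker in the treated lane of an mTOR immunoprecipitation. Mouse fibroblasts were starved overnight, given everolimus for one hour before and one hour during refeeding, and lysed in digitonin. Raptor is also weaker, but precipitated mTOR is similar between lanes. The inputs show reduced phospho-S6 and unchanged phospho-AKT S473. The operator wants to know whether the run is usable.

Marking this run as failed could throw away a real drug effect. Two hours of everolimus can reduce recovery of both partners while sparing phospho-AKT. Phosphorylation reflects kinases, phosphatases and feedback, whereas these bands reflect associations that withstand extraction.

Action: Keep the run. Divide each partner's signal by precipitated mTOR, then divide the treated ratio by the vehicle ratio. Never use Rictor as the constant. Estimate the drop from about four or more matched biological replicates and confirm it by precipitating Rictor and blotting for mTOR. Include a starved sample, because refeeding alone can raise Rictor recovery by roughly a third and the drug might be blocking that rise. To test whether kinase inhibition is sufficient, add sapanisertib at the lowest dose that suppresses substrate phosphorylation.

Reporting: Describe reduced recoverable association with preserved AKT phosphorylation. Do not infer lost mTORC2 signaling or separation inside cells, since weakened complexes may come apart during lysis. The evidence covers few conditions, so retest after changing cells, detergent or feeding schedule.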